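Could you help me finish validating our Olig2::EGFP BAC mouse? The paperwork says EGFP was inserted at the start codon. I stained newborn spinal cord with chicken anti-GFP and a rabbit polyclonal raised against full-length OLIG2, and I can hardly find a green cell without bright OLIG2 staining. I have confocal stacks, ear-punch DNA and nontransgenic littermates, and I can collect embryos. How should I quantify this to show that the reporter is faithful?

Before counting, find out whether your rabbit antibody sees the reporter. Constructs described like yours can keep some native coding sequence in frame with EGFP. If the antibody binds that piece, you would get this result even with EGFP in the wrong cells. The first two steps matter most.

1. Stain carriers and littermates together and inspect single planes. OLIG2 should be predominantly nuclear here. Staining that follows EGFP into cytoplasm and processes only in carriers suggests reporter detection. Take higher-gain images too, because scoring only bright cells could miss native expressers and exaggerate coverage.

2. Amplify your ear-punch DNA with one primer in the Olig2 5′ untranslated region and another in EGFP. Sequence and translate the product. Since your immunogen was the whole protein, any retained stretch is a possible target.

3. If there is a fusion, express it in cells that lack OLIG2 and stain them. Include plain EGFP and a sample without anti-GFP to check bleed-through and secondary cross-reactivity. Rabbit antibody signal that follows the fusion shows recognition.

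4. In that event, leave your present overlap out of the validation. Use SOX10 as an independent marker of the oligodendrocyte lineage within the cord. Stain for SOX10 and OLIG2 in nontransgenics, and SOX10 and GFP in carriers of the same age.

5. Taking X as OLIG2 or GFP, calculate composition as N(X+ and SOX10+)/N(X+) and coverage as N(X+ and SOX10+)/N(SOX10+). Compare the groups at birth and around embryonic day 12.5, when many OLIG2-positive progenitors still lack SOX10. A faithful reporter should follow that shift.

Matching fractions would support agreement between the populations. For a cell-by-cell claim, use an antibody against a region absent from the fusion or a probe against RNA absent from the transgene transcript. If the reporter carries no OLIG2 epitopes and staining matches the littermates, simply count your double-positive cells.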